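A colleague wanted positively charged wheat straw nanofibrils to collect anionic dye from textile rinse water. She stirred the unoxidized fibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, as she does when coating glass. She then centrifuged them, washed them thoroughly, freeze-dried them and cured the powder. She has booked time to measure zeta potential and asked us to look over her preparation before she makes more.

The setting to change is the pH. At pH 4, silanols are slow to condense, and the procedure depends on the oven to fix them. Her washing comes first and has probably carried nearly all the silane away. Extra reagent or a hotter cure is unlikely to help.

She should stir the silane in water at pH 8 for two hours, then add the fibrils dispersed in methanol to give about 2:1 water/methanol. A starting dose is 60 mmol per gram of dry cellulose. After rechecking the pH, she should stir for 24 hours at room temperature, which probably lets the silane condense enough to survive washing. She can then wash with water, freeze-dry and cure at 110 °C for an hour.

At her booked session, she should measure ethanol-washed product alongside untreated fibrils and look for a change from negative to positive. That check matters because the evidence for this route comes from a single fibril type. She should also examine the powder by electron microscopy, since pH 8 brings some aggregates, and poor redispersion could limit the surface available to the dye.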